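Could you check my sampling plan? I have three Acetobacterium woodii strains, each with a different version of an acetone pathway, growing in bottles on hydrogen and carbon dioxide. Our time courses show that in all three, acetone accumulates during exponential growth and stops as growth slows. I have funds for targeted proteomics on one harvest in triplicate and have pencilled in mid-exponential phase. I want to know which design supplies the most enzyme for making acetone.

Keep your mid-exponential harvest. A later one matters when production continues into stationary phase, because strains that start with similar enzyme levels can diverge by then, and plasmid expression can fade despite selection. Your strains make acetone only while growing, so exponential cells contain the enzymes responsible for your titer.

Harvest the triplicates at the same growth stage, with matched pH regime and antibiotic exposure. Quantify each enzyme against peptide standards, in nanograms per microgram of soluble protein, and sum by operon and pathway. If that ranking disagrees with final acetone titers, follow the titers.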